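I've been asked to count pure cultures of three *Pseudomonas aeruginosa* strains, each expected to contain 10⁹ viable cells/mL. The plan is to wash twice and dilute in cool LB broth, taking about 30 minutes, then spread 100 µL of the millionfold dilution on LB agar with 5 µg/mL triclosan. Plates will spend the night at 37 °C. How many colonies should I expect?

There's a stretch of handling just before a selective challenge, and cells can carry a bad half hour into whatever comes next. With this species, that much time in PBS can leave viable cells unable to form colonies on LB-triclosan, unevenly across strains and for no known reason.

But that loss needs the spell in buffer. My washes and dilutions are all in LB, which preserves recovery on these plates for pure cultures like mine.

So the ordinary arithmetic holds. The dilution contains 1,000 cells/mL, and 0.1 mL should give about 100 colonies for each strain. I'll follow the plan as written and apply no correction.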